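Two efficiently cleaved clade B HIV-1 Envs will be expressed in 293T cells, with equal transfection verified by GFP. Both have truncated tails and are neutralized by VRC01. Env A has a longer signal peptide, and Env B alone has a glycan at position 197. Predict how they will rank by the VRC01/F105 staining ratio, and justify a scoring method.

Model answer: Unequal DNA delivery is the obvious concern, but GFP controls for it. More serious is that unlike molecules are compared at one binding site, where any covering reads as absence. Amyloid fibrils grown with an amphipol polymer, for instance, barely light up their reporter dye, possibly because polymer blocks its grooves.

In B, the glycan can shield the CD4 binding site and bring both signals near background. B may thus rank lower and be wrongly called uncleaved.

Neutralization by VRC01 does not guarantee staining, even for an abundant, cleaved Env. I would measure expression outside that site with 2G12 and PGT121, subtract mock fluorescence throughout, and normalize cleavage-dependent PGT151 and non-neutralizing F105 separately to the same marker. Strong PGT151 with weak F105, relative to cleaved and uncleaved controls, earns a pass regardless of the ratio.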